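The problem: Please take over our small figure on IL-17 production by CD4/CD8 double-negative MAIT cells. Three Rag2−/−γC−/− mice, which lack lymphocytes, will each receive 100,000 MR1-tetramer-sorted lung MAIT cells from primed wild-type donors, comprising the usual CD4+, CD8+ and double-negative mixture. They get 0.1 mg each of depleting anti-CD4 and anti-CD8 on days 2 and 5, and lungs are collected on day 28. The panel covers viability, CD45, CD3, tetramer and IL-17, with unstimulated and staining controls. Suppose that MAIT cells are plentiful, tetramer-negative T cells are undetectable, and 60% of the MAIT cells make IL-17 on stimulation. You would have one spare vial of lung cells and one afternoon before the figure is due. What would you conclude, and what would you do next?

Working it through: The figure depends on the recovered MAIT cells being double-negative, yet the panel measures neither CD4 nor CD8. That identity is inferred entirely from two antibody doses given more than three weeks before harvest.

The absence of tetramer-negative T cells seems to show that depletion worked. However, the input was tetramer-sorted, so there may have been very few conventional cells to remove. Their absence argues against contaminating T cells as the IL-17 source, but says little about MAIT subsets.

Could coreceptor-positive cells have survived? These hosts lack NK cells, which removes one route of antibody-mediated killing, although they retain the phagocytes that do much of that work. Complete failure therefore seems unlikely. Partial failure is easier to imagine, since cells lodged in tissue are generally harder to deplete than circulating ones. Survivors could then expand greatly in an empty host as the antibody wanes. Even perfect depletion would not prevent double-negative cells from later expressing CD8.

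Against this, double-negative cells are known to be common among mouse lung MAIT cells, and the antibody had few targets. They may well be the majority, but purity is too doubtful to assume. If a third of the population carried a coreceptor and all of those made IL-17, the double-negative response would be 40%.

The supported conclusion is that 60% of recovered MAIT cells make IL-17 on stimulation. The spare vial should go to a repeat of the stimulation, lasting about four hours, with CD4 and CD8α added to the panel. The staining clones should not compete with the injected antibodies, because residual coating could make positive cells look negative. Any available wild-type cells, digested and stimulated alike, should be stained alongside to show that both markers remain detectable.

The figure should then report IL-17 within the measured double-negative gate, together with that gate's share of MAIT cells. If the stain cannot be finished or interpreted by the deadline, the label should read "MAIT cells from antibody-treated recipients".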